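In positive-electrospray HILIC-MS of human plasma on an amide column, cation-exchange cleanup shrinks the sodium cluster peak more than tenfold, yet increases the [M+2Na−H]⁺ areas of most amino acids eluting after sodium. If you expect desalting to shrink every sodium adduct, you could reject a working cleanup, or skip it to protect those adducts and lose sensitivity.

Sodium's elution band suppresses ionization, almost completely at its worst, and cleanup relieves this. The late adducts probably rise because that relief outweighs the smaller sodium supply, although better redissolution from a less salty residue could contribute. Other sodium-containing peaks mostly fall as expected, including salt clusters and the adducts of early-eluting phenylalanine, leucine and tryptophan. Valine's adduct shows no clear change.

Precipitation alone remains right for compounds the cleanup lowers. Choline and 1-methylnicotinamide are almost entirely lost. Caffeine, theophylline, pantothenic acid and some long-chain acylcarnitines also drop, and arginine can fall by about half. In cancer cell extracts with a narrow sodium band, skip desalting unless your targets co-elute with sodium.

For most other polar plasma metabolites, use this cleanup. It raises most protonated signals, mainly near the sodium and potassium bands, some by about two- to sixfold.

1. Precipitate 100 µL of plasma with 300 µL of cold acetonitrile, then centrifuge.
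2. Pass the supernatant through a 30 mg Oasis MCX cartridge conditioned with methanol and water, keeping the flow-through.
3. Elute with 500 µL of methanol, then 500 µL of 1:1 methanol:water, both containing 0.0125% ammonium hydroxide.
4. Dry all three fractions together and reconstitute in 100 µL of 90% acetonitrile.

Run an extraction blank, because the cartridge adds early-eluting plasticizers. Sodium adduct responses can saturate, so check linearity before quantifying, for example by requiring five of eight spiked levels within ±15% of nominal. To map suppression, infuse labelled analytes after the column while injecting extract and solvent blank, then plot 100 × (extract signal / blank signal) − 100 against time for each protonated ion. Negative values show suppression.

The adduct rise is not established for other matrices, columns or desalting methods, so there, first prepare a pooled sample in triplicate with and without cleanup. Confirm that the sodium formate band at m/z 226.95 shrinks, and adopt the cleanup if your targets improve.

In plasma on an amide column, expect most late amino acid adducts to grow. Judge sodium removal by the cluster band, judge the benefit by each target's absolute [M+H]⁺ and [M+2Na−H]⁺ areas separately, and keep the cleanup when your targets gain, even as sodium adducts rise.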